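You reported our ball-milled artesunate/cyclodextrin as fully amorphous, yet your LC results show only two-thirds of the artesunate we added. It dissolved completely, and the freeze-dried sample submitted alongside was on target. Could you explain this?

The likeliest explanation is that some artesunate degraded during milling. "Fully amorphous" means only that no crystalline material was detected, and a partly decomposed powder can look the same. Complete dissolution and the on-target freeze-dried sample make poor extraction or a calibration error unlikely.

These are the causes I'd consider, in order:

1. Artesunate broke down in the mill. Its ester hydrolyses readily and its peroxide is sensitive to heat and iron, so impact heating, water in the cyclodextrin and steel wear can all contribute. Check the chromatograms for dihydroartemisinin and other new peaks, ideally by LC-MS, because the products absorb UV poorly. Dihydroartemisinin with succinic acid points to hydrolysis, while rearranged products suggest heat or iron. Use dried cyclodextrin, zirconia jars and balls, and five-minute bursts with cooling between them.
2. It degraded after milling. Amorphous artesunate in a moist powder is much less stable than the crystals. Re-assay the retained powder in a freshly prepared, chilled solution, and a further fall would support this. Store it cold over desiccant and analyse promptly.
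3. Drug stayed in the jar or was unevenly distributed. Assay three separate portions and a solvent rinse of the jar and balls. Scattered results or a drug-rich rinse would call for preblending and scraping down between bursts.

The quickest way to separate these is a small repeat run, assaying the unmilled blend and samples taken at 5, 15 and 30 minutes on the same day, plus the final rinse. A progressive fall with growing impurity peaks confirms milling damage. Run diffraction on the same samples and choose the shortest time that gives acceptable amorphisation with at least 95% recovery.

Please don't use this batch for performance testing or simply correct the dose for its assay. If gentler milling still loses drug, try cryomilling or stay with freeze-drying, which already works for you.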